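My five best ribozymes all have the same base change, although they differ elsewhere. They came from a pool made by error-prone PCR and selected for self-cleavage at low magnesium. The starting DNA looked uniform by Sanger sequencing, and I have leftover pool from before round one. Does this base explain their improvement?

Pools inherit whatever gets amplified, so a variant too scarce to show in your starting trace can become predominant before round one. Further copying errors give its descendants different sequences. All five ribozymes could therefore share a base that does nothing.

Clone the leftover pool and sequence about four members at random, regardless of cleavage. If they have that base too, suspect background and examine the winners' other changes first. If none does, sample more before claiming enrichment. Either way, confirm its effect by changing that base alone in a verified parent.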